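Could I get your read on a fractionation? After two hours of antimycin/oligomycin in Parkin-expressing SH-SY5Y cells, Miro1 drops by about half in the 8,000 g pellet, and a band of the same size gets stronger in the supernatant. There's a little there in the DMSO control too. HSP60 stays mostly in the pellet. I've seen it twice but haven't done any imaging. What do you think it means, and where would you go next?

My best bet is that most of the missing Miro1 was degraded, since it is a fast Parkin substrate. The supernatant band could be a smaller pool extracted in the cells or during the prep, but an 8,000 g supernatant still contains small mitochondrial fragments, vesicles and peroxisomes, which also carry Miro1. HSP60 argues against wholesale rupture but won't report outer membrane fragments or a single protein leaving.

I'd first spin that supernatant at 100,000 g for an hour at 4 °C. Load equal cell equivalents of input and every fraction, and blot for Miro1, TOM20, VDAC, PMP70 and a cytosolic marker. This also shows how much of the loss the supernatant accounts for.

- If the band pellets, it is probably on light membranes. A parallel rise in TOM20 and VDAC suggests fragments, while Miro1 moving alone suggests selective sorting. Flotation will distinguish membranes from aggregates.
- If it stays soluble, extraction becomes plausible, but p97 may keep working after lysis. Homogenize matched samples with 10 µM of the p97 inhibitor NMS-873 or vehicle in the buffer only. A weaker band with inhibitor points to release in the tube, which could also explain your DMSO band. To test extraction in the cells, try the p97 inhibitor CB-5083 at 2 to 5 µM, starting 30 minutes before treatment, then ATAD1 knockdown if that does nothing. Cleavage near the tail anchor could also release a nearly full-size protein, so compare the bands on a long gel.
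- If it survives Miro1 knockdown, it is a cross-reacting band, which is worth excluding early.

In the same experiment, include 10 µM MG132 and cells lacking Parkin. Rescue of total Miro1 by MG132 would support degradation, and a growing soluble pool would suggest an intermediate on its way to the proteasome. Add 10 mM fresh NEM at homogenization, because an apparently unmodified band may have lost its ubiquitin in the tube. NEM also blocks p97, so omit it from the NMS-873 test. Keep the time to spinning short and matched.

Once you have a third quantified replicate, image Miro1 with TOM20 and PMP70 at 0, 30, 60 and 120 minutes. Puncta outside mitochondria would be informative, though a faint cytosolic pool may be invisible.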